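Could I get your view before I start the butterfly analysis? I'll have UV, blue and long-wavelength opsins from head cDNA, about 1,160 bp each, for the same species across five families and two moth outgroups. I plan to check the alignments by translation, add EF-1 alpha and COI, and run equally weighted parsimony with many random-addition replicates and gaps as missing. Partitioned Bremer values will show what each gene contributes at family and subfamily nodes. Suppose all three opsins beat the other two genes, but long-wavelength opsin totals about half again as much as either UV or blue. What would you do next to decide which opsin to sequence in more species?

Your opsins have matching lengths and species, so their totals are a fair measure of support per sequencing effort. Dividing by informative sites would help explain the lead, but would not change that practical return.

Parsimony could favour one gene through saturation. Each has roughly 390 third positions, many changed repeatedly between families, alongside about 770 slower sites. However, all three face similar saturation, and random homoplasy mostly adds conflict. Creating a 50% lead would take a substantial gene-specific bias, which is possible but not the likeliest explanation.

Concentration at a few nodes matters more. With illustrative totals of 300 and 200, two long stems contributing 50 extra steps each would explain the whole gap without helping any difficult relationship.

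I would next compare the partitioned values node by node, then run each opsin alone with bootstrapped likelihood, partitioned by codon position, and count the family and subfamily clades recovered. If long-wavelength opsin leads or ties at the depths you need, as I expect, sequence that one. Its abundance in head cDNA also helps, though you should check for duplicate copies as you add species. Switch only if UV or blue better resolves your weak nodes.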